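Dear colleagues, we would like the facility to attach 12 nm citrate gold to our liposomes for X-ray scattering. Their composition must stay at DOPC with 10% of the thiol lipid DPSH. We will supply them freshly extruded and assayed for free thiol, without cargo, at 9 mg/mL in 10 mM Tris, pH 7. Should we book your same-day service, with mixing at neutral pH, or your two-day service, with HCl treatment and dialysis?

Thank you for the details. Thiol oxidation in storage is what most users ask about, and your fresh, assayed material takes care of it. Our choice depends more on the fact that your anchor alters the charge of the surface carrying it. An anchor can defeat itself this way: if it gives that surface the same sign as its target, and there is little salt to mask the charges, the two never come within bonding distance.

DPSH does exactly this. Its phosphate leaves your vesicles at roughly −35 mV, facing gold coated in negative citrate. Neutral mixing would return a suspension of bare liposomes and loose particles, and you would spend your beam time fitting a decorated-shell model to a mixture.

Please book the two-day service. The vesicles need to be positive for their thiols to catch the gold reliably, and since you cannot add a cationic lipid, we will reverse the charge temporarily. We will titrate the liposomes with 1 M HCl until their zeta potential is positive, which may take a pH near 2. The acid goes into the liposomes, because gold acidified alone aggregates in minutes. We will then add 500 µL of them to 1.1 mL of stirring colloid, 50 µL every three minutes, and stir for two hours. Overnight dialysis against cold Tris removes the acid without undoing attachment. Before returning the sample, we will check the pH and look for an increased Z-average with no separate gold or aggregate peak.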